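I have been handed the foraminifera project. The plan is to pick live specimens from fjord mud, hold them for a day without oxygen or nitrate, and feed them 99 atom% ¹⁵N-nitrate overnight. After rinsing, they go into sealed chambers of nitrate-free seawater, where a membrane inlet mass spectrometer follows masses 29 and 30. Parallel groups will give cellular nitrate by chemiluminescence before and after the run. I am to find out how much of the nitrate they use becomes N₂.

My two instruments count different things. Chemiluminescence sees all the nitrate, while the excess at masses 29 and 30 tells me about ¹⁵N. To connect them, I need the labeled fraction inside the cells.

Can I use 0.99? These organisms arrive with nitrate from the mud. A day of starvation may not exhaust it, and rinsing will not reach it. If old nitrate makes up half the store, complete conversion to N₂ would look like 50% conversion, and I would go hunting for a pathway that does not exist. I do not know how quickly this species empties, so I must pick extra specimens and measure.

First, I will take at least three groups from each rinsed batch just as the chambers close. I will extract them by repeated freezing and thawing, and keep the last rinse to correct for adhering water.

Next, I will measure total nitrate and ¹⁵N-nitrate in each extract. The isotope assay means removing existing nitrite, reducing nitrate to nitrite with cadmium, converting that to N₂ with sulfamic acid, and running isotope ratio mass spectrometry. Dividing ¹⁵N-nitrate by the total gives me f.

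Then I can calculate, from the amounts formed during the run:

N₂ yield = (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × decrease in stored nitrate).

I will carry the uncertainty in f through to the answer. I should also measure labeled ammonium and nitrite, give them the same denominator, and add all three yields before discussing any remainder.

This requires a steady f, so I will check that no external nitrate is being taken up, or else measure f again during the run. Products should appear as the store shrinks, and recovery should not significantly exceed 100%.

The extra starting specimens go on the picking list today. Without them, I could report only a minimum yield and a range of possibilities.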